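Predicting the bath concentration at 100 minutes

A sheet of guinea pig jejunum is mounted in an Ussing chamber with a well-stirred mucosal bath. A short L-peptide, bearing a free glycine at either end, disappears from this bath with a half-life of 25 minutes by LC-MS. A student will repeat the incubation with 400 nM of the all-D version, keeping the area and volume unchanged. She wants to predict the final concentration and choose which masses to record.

Well below enzyme saturation, each cleavage route removes parent in proportion to its concentration C. Thus dC/dt = −kC, where k = kN + kC + kI sums N-terminal, C-terminal and internal cleavage. Integration gives C = C0 × 2^(−t/h), with half-life h = 0.693/k.

Assuming that an all-D peptide is stable amounts to setting all three terms to zero. But glycine is achiral, so the terminal residues are unchanged, and their D neighbors need not stop trimming. If about half the total rate persists, h merely doubles.

She should therefore provisionally use h = 50 minutes, giving 400 × 2^(−100/50) = 100 nM. Halving and doubling h spans 25 to 200 nM.

Each route's share of the initial products is its rate constant divided by k. Unequal slowing can therefore change the dominant fragment, so she should record both singly trimmed products and the doubly trimmed one.

The twofold factor is empirical, thinly supported and inconsistent across laboratories. She should test it with several samples over 100 minutes, checking that fragments appear and ln C falls linearly, with h = −0.693/slope.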